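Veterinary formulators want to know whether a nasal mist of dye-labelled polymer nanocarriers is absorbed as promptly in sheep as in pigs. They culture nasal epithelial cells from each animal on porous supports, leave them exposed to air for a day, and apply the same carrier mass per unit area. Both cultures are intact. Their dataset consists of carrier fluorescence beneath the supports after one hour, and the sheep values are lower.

Epithelia exposed to air remain covered by liquid of their own making, and its thickness can vary severalfold between cultures. Any carrier detected below has therefore crossed both a liquid layer and a cell layer.

Concentration is mass divided by volume. Dividing both by area turns this into surface dose divided by thickness. In working units, µg/mL = 10 × dose (ng/cm²) / thickness (µm). Tripling the thickness thus cuts concentration to a third while tripling the distance to the cells. Lower one-hour fluorescence could follow even with identical epithelia.

Thickness must consequently be measured. At dosing time, withdraw the liquid from about ten unrinsed spare cultures per species and calculate 10 × volume (µL) / area (cm²). Use confocal microscopy below roughly 10 µm, and add the thickness contributed by the mist.

The argument also predicts where delayed carriers should be. Collect two surface rinses apart from the cells and receiving medium, at one hour and a day later. A thicker layer should hold carriers longer, with the basal gap narrowing later.

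Support is thin and comes from gold particles, so check these carriers by changing thickness, verifying barrier integrity, and watching whether the lag moves with it.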